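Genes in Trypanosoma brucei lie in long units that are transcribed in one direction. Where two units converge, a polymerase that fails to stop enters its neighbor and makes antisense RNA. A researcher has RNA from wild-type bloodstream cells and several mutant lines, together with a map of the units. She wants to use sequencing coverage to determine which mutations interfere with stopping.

Sequence both a poly(A)-selected and an rRNA-depleted library from every sample. The reason follows from what contributes to a read count.

Suppose a window contains an amount A of antisense that responds to a mutation and an amount B that does not. If A rises k-fold, the observed ratio is (kA + B)/(A + B). Writing f = A/(A + B) gives 1 + f(k − 1).

Library preparation sets f. Depletion yields approximately 10 to 100 times more baseline antisense than poly(A) selection, with similar sense coverage. As an illustration, a component that makes up half of selected antisense might make up 1% of depleted antisense. A sixfold rise then reads as 3.5-fold in one library and 1.05-fold in the other, at any depth. This probably explains why the peaks caused by base J loss require poly(A) selection. Conversely, selection cannot report RNA it fails to capture, and the broad rise caused by H4v loss requires depletion.

The procedure follows from this reasoning.

1. Because f is unknown for a new mutant, split at least three replicates per strain into stranded oligo(dT) and stranded, random-primed, depleted libraries.
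2. Because changes may be local or broad, count each strand chromosome-wide in 5 kb windows with 1 kb steps, widening sparse windows. Orient by unit, recognizing that head-to-tail readthrough is sense.
3. Because backgrounds differ, form mutant-to-wild-type ratios within a preparation. Use reads per million mapped, since total antisense or unit interiors would rise with a uniform effect and cancel it.
4. Plot against unit boundaries, assessing terminal peaks apart from whole-unit shifts.
5. Test the assumptions by confirming stable sense coverage and comparing wild-type antisense across preparations, as the size of that gap is only loosely established. Where available, J-null cells validate selection and H4v knockouts validate depletion.
6. State the fraction behind each result, and consult both before accepting a negative.

Since A and B are steady-state amounts, attributing a rise to readthrough rather than processing or stability takes nascent RNA data.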